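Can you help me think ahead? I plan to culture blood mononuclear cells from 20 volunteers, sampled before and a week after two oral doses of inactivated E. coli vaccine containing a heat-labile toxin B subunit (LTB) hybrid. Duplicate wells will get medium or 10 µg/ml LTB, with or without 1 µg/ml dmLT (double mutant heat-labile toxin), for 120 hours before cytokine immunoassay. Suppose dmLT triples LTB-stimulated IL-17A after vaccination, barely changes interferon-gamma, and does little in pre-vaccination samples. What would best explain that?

Let's start with what dmLT adds to the well. It contains B subunits, so could we simply be supplying more recall antigen? Adding 1 µg/ml dmLT to 10 µg/ml LTB increases B subunit by only about 7%. That is very unlikely to triple one cytokine while leaving interferon-gamma flat, and our dmLT-only wells show what it contributes alone.

Could we instead be seeing nonspecific stimulation by dmLT or contaminating endotoxin? That should also appear before vaccination, since the same donors receive the same reagents. The weak pre-vaccination effect argues against it and points to something vaccination supplied. A week after dosing is a reasonable time to find primed, gut-derived T cells in blood, and 120 hours gives them time to respond.

Our best explanation is that vaccination generated or expanded LTB-specific T cells, and dmLT acts as an adjuvant in culture, preferentially amplifying their IL-17A recall response. The likely route is through antigen-presenting cells supplying Th17-supporting signals such as IL-1β and IL-23, with little boost to Th1 output. We would need CD4 depletion and cytokine neutralization to establish the source and pathway, but selective enhancement of a vaccine-induced Th17-type response is a sound reading.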